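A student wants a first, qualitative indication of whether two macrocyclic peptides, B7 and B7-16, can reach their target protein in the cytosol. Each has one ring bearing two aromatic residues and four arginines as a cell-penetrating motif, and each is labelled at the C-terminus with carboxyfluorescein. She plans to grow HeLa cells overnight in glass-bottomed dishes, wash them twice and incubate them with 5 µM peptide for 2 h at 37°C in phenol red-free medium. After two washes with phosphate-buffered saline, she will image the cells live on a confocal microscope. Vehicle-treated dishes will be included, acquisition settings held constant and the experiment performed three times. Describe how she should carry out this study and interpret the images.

The label deserves the first look, because it will report peptide in endosomes as well as in the cytosol. That would mislead her if she scored total cell brightness, but confocal sections can separate puncta from diffuse signal. Fluorescein also dims considerably at acidic pH, so late endosomes and lysosomes will be underrepresented. Trapped peptide is therefore unlikely to mimic an even cytosolic and nuclear glow, although she cannot use the images to estimate the fraction that escaped.

The label could also be separated from the peptide by proteolysis, and a fluorescent fragment would look much like intact material. Cyclization should limit this over two hours, though an exposed linker is less protected. It is a reasonable qualification for a first look, without being a reason to change the plan.

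The washes will leave some arginine-rich peptide on the glass and cell surface, but this gives a background or rim that optical sectioning can distinguish. Long waits in plain PBS can make cells round up and become leaky, so she should use warm solutions and image promptly in phenol red-free medium. Keeping the cells alive avoids the redistribution that fixation causes with such peptides.

She can go ahead as planned, matching solvent and serum content across dishes. She should set unsaturated, low-power acquisition conditions, check autofluorescence against vehicle, and take sections through the middle of the nucleus in several fields. Adding propidium iodide will let her exclude damaged cells. Diffuse fluorescence above vehicle throughout healthy cells, especially if it extends into the nucleus, indicates cytosolic access even when puncta are also present. Puncta alone indicate endocytic uptake with no detectable escape, and a rim alone indicates surface binding. A reproducible diffuse pattern would support the peptides reaching their target's compartment, while binding to the target would need a separate assay.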